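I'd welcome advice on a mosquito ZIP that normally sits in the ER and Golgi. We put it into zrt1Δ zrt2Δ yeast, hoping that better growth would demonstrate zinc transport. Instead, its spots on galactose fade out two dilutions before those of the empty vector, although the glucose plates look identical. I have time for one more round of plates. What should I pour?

Your transporter may be working, and raising cytosolic zinc to harmful levels even in this mutant. Pour galactose plates with and without 20 µM TPEN, which binds zinc within cells, plus a lower dose in case the control struggles. Spot both strains. What counts is the ZIP strain outgrowing its own untreated spots, which expression burden would not explain. Extra zinc tells you less, since any additional stress could worsen growth. Call rescue "consistent with zinc transport into the cytosol." The precedent is slim and TPEN binds other metals, so verify later by adding zinc back.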